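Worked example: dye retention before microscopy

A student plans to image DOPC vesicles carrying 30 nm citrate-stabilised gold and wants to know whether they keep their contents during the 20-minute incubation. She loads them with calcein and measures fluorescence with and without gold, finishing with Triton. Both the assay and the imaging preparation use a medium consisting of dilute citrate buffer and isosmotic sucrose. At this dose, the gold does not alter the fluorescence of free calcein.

The ordinary blank comparison answers her question. A second medium is needed when leakage measured in saline is to be blamed on gold alone, since particles and NaCl can jointly cause release that a salt-only control misses. Here sucrose supplies the osmotic balance, and there is no added NaCl to cooperate with the gold. She therefore calculates percentage release at 20 minutes as 100 × (F − Fblank)/(FTriton − Fblank), from the treated, untreated and lysed readings. A value near zero shows that the vesicles retain their dye, and imaging can proceed.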